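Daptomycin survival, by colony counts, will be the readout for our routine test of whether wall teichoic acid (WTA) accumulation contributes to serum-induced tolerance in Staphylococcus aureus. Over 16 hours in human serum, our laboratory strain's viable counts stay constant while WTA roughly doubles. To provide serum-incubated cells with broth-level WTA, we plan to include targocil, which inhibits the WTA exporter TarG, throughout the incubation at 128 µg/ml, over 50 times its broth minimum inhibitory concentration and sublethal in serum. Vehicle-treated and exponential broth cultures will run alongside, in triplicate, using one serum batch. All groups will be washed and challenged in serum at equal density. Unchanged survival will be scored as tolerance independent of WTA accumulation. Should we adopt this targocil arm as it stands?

The arm must prevent WTA accumulation while leaving other routes to tolerance intact. Killing during incubation is excluded by the sublethal dose, and washing and equal densities address free-drug carryover and inoculum effects. Constant counts mean that existing WTA should not be diluted by division, so blocking export could plausibly hold it near broth level. Serum binding might weaken targocil, however, and a fiftyfold margin would shrink to about the inhibitory concentration if 98% were bound. Inhibition in serum is therefore still an expectation.

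The next consideration is what happens when the block works. TarG exports chains already assembled on undecaprenyl phosphate, the carrier also used for peptidoglycan. Inhibiting export leaves chain initiation running and traps carrier inside the cell. The pool is of the order of a hundred thousand molecules, whereas doubling WTA requires roughly millions of chains. Only a small fraction of the attempted synthesis could therefore tie up much of the pool, well within 16 hours.

Constant counts do not make this harmless, because non-dividing cells can still thicken their walls and would survive losing that ability. Targocil is thus expected to restrict peptidoglycan accumulation too, so reduced survival could be wrongly credited to WTA. Trapping also disturbs the carrier-linked precursors that daptomycin binds and can provoke envelope stress responses, either of which might protect cells. Unchanged survival could then conceal a real WTA contribution. Neither the vehicle nor the broth control separates these effects.

Blocking TarO, the first step, would prevent new WTA without trapping carrier. The targocil arm should therefore not be adopted as it stands, and should be replaced with a selective TarO inhibitor such as tarocin A1. Before survival is scored, confirm in serum that WTA stays near broth level and that peptidoglycan remains comparable to that of vehicle-treated cells.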